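"Stop aiming and reach straight for the target." People adapting to a rotated cursor get this instruction on occasional trials, to expose their unconscious learning. Some deliberate aiming probably survives it, making unconscious relearning look better than it is. My note on this reading is that commanding something to stop doesn't establish that it has.

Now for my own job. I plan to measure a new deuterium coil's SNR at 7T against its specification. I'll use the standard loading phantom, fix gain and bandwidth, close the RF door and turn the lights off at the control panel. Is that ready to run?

I too am counting a command as a zero, and whatever survives it will be charged to the thing I'm measuring. The panel is my instruction, and the lighting electronics are my participant. They may keep making noise near 46 MHz, probably because the drivers stay energised. SNR would read low, and I could reject a good coil. Comparing lights on with lights off would miss noise common to both.

So it isn't ready yet. I'll ask facilities to identify the lighting breaker, perhaps in the technical room, and confirm that I can safely switch it. Then I'll record noise without transmitting, with lights on, panel off and breaker off, and repeat the set. Unless panel off matches breaker off, I'll test the coil with the breaker off.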